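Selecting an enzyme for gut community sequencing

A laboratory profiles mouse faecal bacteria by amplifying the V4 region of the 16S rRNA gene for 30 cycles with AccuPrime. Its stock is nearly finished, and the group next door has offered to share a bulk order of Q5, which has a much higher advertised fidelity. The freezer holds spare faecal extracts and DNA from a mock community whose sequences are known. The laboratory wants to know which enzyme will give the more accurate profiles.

Amplicon reads descend from many related templates copied in one tube. Some copies acquire wrong bases. Others stop early, prime on another species' template and finish as chimeras. Fidelity describes only the first process. Q5 may halve AccuPrime's base errors yet make several times as many chimeras. Denoising removes roughly nine in ten base errors, whereas chimera callers miss many chimeras, so measured chimera formation should lead the decision.

Amplify the mock and several extracts with both enzymes at 30 cycles and at lower numbers. Generate every possible two-parent chimera from the mock references, and flag reads at least three bases closer to a chimera than to any single reference.

Chimera percentage = 100 × flagged reads / total reads.

Calculate base errors on the unflagged reads before and after denoising, and check how many flagged reads the routine caller catches. Choose on chimeras, denoised errors and yield, use the fewest adequate cycles, and set a new quality baseline. Evidence for enzyme rankings is limited, so trust this local comparison over reputation.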